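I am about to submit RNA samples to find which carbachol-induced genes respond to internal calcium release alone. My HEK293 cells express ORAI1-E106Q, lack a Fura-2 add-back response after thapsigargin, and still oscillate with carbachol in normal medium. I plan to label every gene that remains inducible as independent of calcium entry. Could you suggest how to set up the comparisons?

An add-back trace reflects influx minus clearance, so slight entry can leave it flat while apparently refilling stores enough for spiking. Your gene list could therefore include entry-dependent genes.

Before sequencing, image carbachol responses in 2 mM Ca2+ in mutant and ORAI triple-knockout cells, then challenge the mutants with 5 µM Gd3+. Spiking that outlasts the knockouts and stops with Gd3+ probably depends on entry. In that case, define your list using stimulated versus unstimulated triple knockouts. Image for your full induction period, because evidence for persistence with mutants covers only about 15 minutes.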